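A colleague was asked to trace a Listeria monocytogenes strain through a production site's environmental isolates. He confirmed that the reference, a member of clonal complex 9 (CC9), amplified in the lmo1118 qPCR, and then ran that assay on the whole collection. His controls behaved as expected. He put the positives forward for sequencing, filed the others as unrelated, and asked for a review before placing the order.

The order should wait, because the isolates filed as unrelated have not been shown to be so. One clone can contain near-identical members with and without lmo1118, and good controls cannot reveal this. An affected clone might lose a tenth to a third of its isolates to this screen. That range rests on a single clone, and losses can be negligible, so he should measure his own by sequencing.

He should retrieve the negatives and test them for the site's other CCs, in descending order of frequency. Only a convincing positive justifies rejection. To define convincing, he should run known positives and negatives at comparable DNA concentrations and draw each cycle threshold cutoff just above the early positive group. Borrowed cutoffs can accept signals from the wrong CC.

Everything left over, borderline results included, needs species confirmation and a place in the order, beside a spread of marker positives and a few rejects for verification. He should then judge relatedness by whole-genome distance. If he can sequence all the negatives, he can skip the extra qPCR.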